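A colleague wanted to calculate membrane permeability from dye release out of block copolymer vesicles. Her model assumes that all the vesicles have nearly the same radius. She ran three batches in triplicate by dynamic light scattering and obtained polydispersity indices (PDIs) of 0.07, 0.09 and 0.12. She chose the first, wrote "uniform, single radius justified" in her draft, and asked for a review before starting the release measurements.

The single-radius assumption is not yet supported. Release rate depends on radius, and a PDI below 0.1 can conceal a broad distribution because light scattering underweights small particles. The 0.12 batch might even be the most uniform. Triplicates establish only precision, and √PDI is no dependable width. Before choosing, inspect all three by transmission electron microscopy for mixed morphologies. Then fit small-angle X-ray scattering data with a vesicle model. Take the vesicle-only batch with the lowest radius standard deviation divided by mean radius, and carry that spread into the permeability calculation.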